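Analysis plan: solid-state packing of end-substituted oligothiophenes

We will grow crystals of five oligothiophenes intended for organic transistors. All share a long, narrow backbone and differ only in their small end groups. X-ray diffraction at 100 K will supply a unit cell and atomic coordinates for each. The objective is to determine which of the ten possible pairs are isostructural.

XPac can declare 3-D similarity from alternate molecules, and Mercury's default 15-molecule cluster can cover just one double layer of elongated molecules. We will therefore combine XPac on corresponding backbone atoms with 20-molecule Mercury overlays, enlarged to 30 if confined to a double layer. This combination is workable for chalcones, but its adequacy for oligothiophenes at either size is unsettled. Every match will be viewed. A pair will be classed as isostructural only when XPac's 3-D match includes every molecule and a complete overlay visibly superimposes beyond a double layer.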